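Harvesting a culture of dog stem cells as they form blood is meant to capture progenitors. These appear around days six to seven and can be gone by day nine, so a later date borrowed from human protocols misses them. Whether species or protocol explains the earlier timing is unknown.

A test of natural killer cells can also come too late. In mixed blood cultures, low oxygen depresses their interferon production at day three. By day seven the difference reverses, probably because the control cells divide and lose output. The biology differs, but in each case the final state is a poor record of what came before.

Consider a worked case.

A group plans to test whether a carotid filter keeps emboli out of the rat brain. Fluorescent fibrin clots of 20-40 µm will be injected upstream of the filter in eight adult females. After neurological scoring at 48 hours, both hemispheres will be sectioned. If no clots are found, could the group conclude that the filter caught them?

The claim concerns a moment two days before the observation. If the thing counted can disappear in between, "never arrived" and "arrived and left" look alike. Clots that pass the filter are like the short-lived progenitors, and sectioning is the overdue harvest. The error flatters the device, since even a useless filter could yield empty brains.

The group therefore could not draw that conclusion. Fibrin clots of this size can become undetectable in rat vessels and parenchyma within 24 hours, despite persisting for days in mice. The evidence is limited, so the preparation needs its own pilot, with collection immediately and at 1, 3, 6 and 24 hours.

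For the filter test, compare filtered and unfiltered rats immediately after injection. Include a low, known dose of differently coloured polystyrene beads. A filter may catch beads too, so use their presence in the unfiltered brains to confirm that the injection method delivers.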